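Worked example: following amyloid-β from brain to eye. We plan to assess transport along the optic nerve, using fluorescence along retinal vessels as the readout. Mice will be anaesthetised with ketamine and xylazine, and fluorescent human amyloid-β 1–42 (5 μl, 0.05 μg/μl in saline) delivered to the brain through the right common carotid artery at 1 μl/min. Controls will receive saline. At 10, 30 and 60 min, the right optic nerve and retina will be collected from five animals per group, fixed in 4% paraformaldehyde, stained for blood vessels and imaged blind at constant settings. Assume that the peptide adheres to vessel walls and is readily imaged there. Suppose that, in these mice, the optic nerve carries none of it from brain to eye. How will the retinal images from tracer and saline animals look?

Follow the injection from the needle. The common carotid supplies the eye as well as the brain, with blood reaching the retina through the ophthalmic circulation on the same side. Some of your peptide will therefore enter the right retinal vessels on its first pass, without ever entering brain tissue or travelling along the optic nerve as a transport route. More may arrive as it recirculates. Since it adheres to vessel walls, this produces the very readout you intend to attribute to transport.

Could the amount be too small to matter? You are giving 0.25 μg, and the eye receives only a small share of carotid flow. However, that share arrives with little dilution compared with the general circulation, and you have assumed that bound peptide is readily imaged. The blood-retinal barrier won't prevent the signal, because sticking to the luminal surface requires no crossing. By comparison, peptide taking your proposed route would first have to cross the blood-brain barrier and then travel to the eye. Perfusing before collection would remove free tracer but would probably leave much of the bound material.

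You should therefore expect fluorescence outlining the retinal vessels in tracer animals, probably already at 10 minutes and persisting or fading at 30 and 60, while saline retinas show only background and the vessel stain. Vessels in the optic nerve may be labelled too, making the result look convincingly like brain-to-eye transport even though none occurred. Saline controls cannot reveal this, because they contain no fluorescent peptide.

To test the nerve route, deliver the tracer into the cisterna magna or brain parenchyma at a low volume and rate. Include a dose-matched intravenous group and measure plasma fluorescence, since peptide cleared from the brain also reaches the blood. Then look for progression along the nerve over time, and use confocal sections to distinguish perivascular from luminal labelling.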